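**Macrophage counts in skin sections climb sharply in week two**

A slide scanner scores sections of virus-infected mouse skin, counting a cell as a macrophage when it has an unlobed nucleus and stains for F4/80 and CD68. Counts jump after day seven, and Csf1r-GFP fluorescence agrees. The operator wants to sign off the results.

**Possible cause:** The classifier may be including Ly6G+ cells of probable nonmonocyte origin. These can satisfy all four criteria and gather later than monocytes, so neither agreement nor timing validates the count.

**Remedy:** Co-stain spare sections from each time point for F4/80, Ly6C and Ly6G (1A8). Score Ly6G+ cells separately, confirming that overlapping signals belong to one cell. Where available, use separate CX3CR1 reporter tissue for support. Keep the original counts if Ly6G+ cells are scarce. Until you have checked, label the output "F4/80+CD68+ cells."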